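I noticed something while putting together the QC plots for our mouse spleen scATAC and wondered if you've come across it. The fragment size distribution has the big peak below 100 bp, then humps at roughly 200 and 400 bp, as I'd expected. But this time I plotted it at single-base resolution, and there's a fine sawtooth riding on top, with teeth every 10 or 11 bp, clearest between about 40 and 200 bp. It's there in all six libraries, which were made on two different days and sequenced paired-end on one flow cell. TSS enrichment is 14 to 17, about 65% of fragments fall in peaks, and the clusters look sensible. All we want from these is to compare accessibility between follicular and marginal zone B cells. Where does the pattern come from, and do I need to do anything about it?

That sawtooth is the helical pitch of DNA, about 10.5 bp per turn, and you don't need to do anything about it. It is a normal feature of good ATAC libraries, and coarser bins simply smooth it away.

Where DNA lies against a nucleosome or another bound protein, Tn5 can most easily reach the face of the helix that points outward. Favourable insertion sites therefore recur once per turn, and because each fragment needs two insertions, fragment lengths inherit that spacing. Seeing it in all six libraries across both prep days is just what you'd expect.

Your TSS enrichment, fraction of fragments in peaks and nucleosomal humps all point to healthy data. The periodicity won't bias the comparison, since it is shared by both cell types and you are counting over peaks hundreds of bases wide. Keep all the fragment sizes.

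For follicular versus marginal zone B cells, check the labels using gene activity at Fcer2a for follicular cells and Cr2 and Cd1d1 for marginal zone cells. Call peaks per cluster so the smaller marginal zone population keeps its own sites, then sum counts by cell type within each mouse. Test in edgeR or DESeq2 with mouse as a blocking factor, which takes advantage of having both populations from the same spleen.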